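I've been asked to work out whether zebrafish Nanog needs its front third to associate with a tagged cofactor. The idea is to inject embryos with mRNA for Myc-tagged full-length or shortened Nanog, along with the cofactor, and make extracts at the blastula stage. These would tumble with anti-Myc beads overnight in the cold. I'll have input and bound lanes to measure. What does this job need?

If I just read off the bound lanes, I could report lost binding when I had really lost the bait overnight. Inputs taken at the outset wouldn't tell me. Oct4 with its N-terminus removed appears to degrade during bead incubation in Expi293F lysate, and MG-132 appears to protect it. I don't know that fish extracts do this, but embryos take far more effort than adding an inhibitor.

So every extract, including a cofactor-only control, gets our cocktail plus 20 µg/mL MG-132 before the beads. That's 1:500 from 10 mg/mL in DMSO, with dilution and binding buffers matched. I'll divide bound cofactor by its input, subtract the control's ratio, and compare at similar Myc recovery, below saturation.

I'll also run part of each extract with DMSO instead, blotting both whole reactions, beads included, for Myc and cofactor that evening and next morning. Stable proteins in DMSO mean I can drop MG-132. Stability only with MG-132 means it stays. Loss in both means I try a shorter incubation or other inhibitors next.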